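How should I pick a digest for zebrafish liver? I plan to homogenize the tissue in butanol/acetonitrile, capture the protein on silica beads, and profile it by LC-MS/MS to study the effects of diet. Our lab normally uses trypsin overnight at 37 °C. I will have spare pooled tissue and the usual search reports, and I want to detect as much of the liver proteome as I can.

A missed-cleavage rate covers only the peptides that were detected, so the cleanest-looking digest can be the one that finds fewer proteins. This happens with cultured cells on unmodified silica beads, where a rapid 60 °C protocol identifies about a quarter more proteins than room-temperature overnight trypsin despite leaving more sites uncut. That advantage is known from one cell line and isn't established for tissue or against 37 °C, so test it on your liver.

Split the pool into replicates with equal protein input, and give half your usual digest. For the others, suspend beads carrying 100 µg of protein in 100 µL of the enzyme supplier's buffer with 5 mM TCEP and 20 mM chloroacetamide. Shake with heat-stable rapid trypsin at 1:25 for 60 minutes at 60 °C and 1,000 rpm. Add 50 µL of 2.5% trifluoroacetic acid to the recovered supernatant and desalt.

Acquire and search both sets identically, keeping missed cleavages secondary. Switch if protein and peptide identifications and sequence coverage improve beyond replicate scatter. If depth is similar, choose on time and cost.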